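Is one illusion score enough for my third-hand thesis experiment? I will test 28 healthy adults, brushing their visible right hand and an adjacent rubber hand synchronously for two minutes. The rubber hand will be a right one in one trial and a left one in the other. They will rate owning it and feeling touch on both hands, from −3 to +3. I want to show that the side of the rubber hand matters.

The left rubber hand is the important detail, because it affects your two questions differently. People rate it as less their own, but they still agree strongly that they feel touch on both hands. One averaged score would water down exactly the difference you want to show, and you could miss it.

Keep two scores, and describe the touch ratings separately without treating them as evidence of ownership. Name ownership as your primary outcome now, then compare the 28 pairs of ownership ratings with a paired test.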